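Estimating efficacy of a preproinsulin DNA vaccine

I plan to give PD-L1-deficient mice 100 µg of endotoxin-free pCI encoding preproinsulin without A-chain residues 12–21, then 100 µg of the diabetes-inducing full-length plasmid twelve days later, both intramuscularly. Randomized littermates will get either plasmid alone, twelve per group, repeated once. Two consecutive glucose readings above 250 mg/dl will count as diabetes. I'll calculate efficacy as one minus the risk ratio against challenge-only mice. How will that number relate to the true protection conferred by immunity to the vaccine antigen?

My first question is whether an earlier 100 µg of DNA could protect regardless of what it encodes, since challenge-only mice receive no first injection. Plasmid CpG motifs and cytosolic DNA sensing induce cytokines that can reduce transgene expression. However, that response peaks within hours and largely subsides within days, against a twelve-day gap, and the preparation is endotoxin-free. Repeated plasmid injections ordinarily boost T cell responses, so substantial backbone-mediated protection seems unlikely.

Could the first dose exhaust uptake or expression capacity? Naked DNA transfects only a small fraction of fibres, roughly a few percent, and most is degraded within hours. The challenge should find ample capacity, while twelve days is enough for an antigen-specific response to develop.

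I also wonder whether the deletion construct could itself cause diabetes through another epitope, lowering apparent efficacy. The vaccine-only group tests that directly.

I therefore expect your number to approximate the true antigen-dependent protection against this challenge, over a common follow-up period. With 24 mice per arm, sampling uncertainty of roughly 10–20 percentage points should exceed any backbone effect. An empty-vector pretreatment would formally confirm specificity, but I would not expect it to change the estimate much.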